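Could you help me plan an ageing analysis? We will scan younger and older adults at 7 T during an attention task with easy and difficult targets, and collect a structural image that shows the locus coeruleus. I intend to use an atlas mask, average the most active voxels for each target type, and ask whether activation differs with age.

Keep the atlas analysis, but budget for individual outlines too. My reason comes from another small brainstem structure. In one-sided tinnitus, the inferior colliculus can look more responsive in patients with hand-drawn outlines and per-condition voxels, yet show no significant overall difference with a template and fixed voxels. The outline is the likelier main contributor. That doesn't establish the same behaviour in the locus coeruleus, but you can check with the images you already plan to collect.

1. Have the nucleus traced on coded structural scans, with ages withheld, so that expectations are less able to guide the border.

2. Settle on one voxel rule. A reasonable starting point, with no claim to greater accuracy, is the top 10% within the outline on each person's F-test of all target conditions against baseline. Count what remains, since a tenth of this nucleus may be barely a voxel. If you need a larger fraction, choose it before looking at group results.

3. Extract percent change from those voxels' baseline, once with the atlas and once with the tracings. Keep preprocessing and the statistical model identical. Give this comparison the most care.

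4. Put the two older-minus-younger estimates side by side with their confidence intervals. Nearly equal estimates can fall on opposite sides of a significance threshold, while very wide intervals cannot demonstrate agreement.

5. Now hold the outline constant and compare the fixed set with voxels selected separately for easy and difficult targets. Judge the estimates in the same way.

If the estimates clearly conflict, show them all and describe the age effect as dependent on the method. If they are too imprecise to judge, call it provisional. Put a firm age difference in your abstract only if it persists with both outlines and both selection rules.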